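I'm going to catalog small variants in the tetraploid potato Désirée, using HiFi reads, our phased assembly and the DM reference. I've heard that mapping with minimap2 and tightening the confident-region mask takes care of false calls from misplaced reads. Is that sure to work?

No, tighter masking is untested. Minimap2 is the right starting point, as it outscores Winnowmap2 in plants overall against minimap2-built truth. Even so, reads without a one-to-one reference counterpart can land in the regions you retain, though potato suffers less than maize.

Check first by simulating reads from your assembly. Map them genome-wide, once in full and once keeping only reads drawn mostly from one-to-one regions. Call at ploidy four and compare precision on one chromosome. If filtering brings it back, try your tighter mask or a closer reference, then benchmark again.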